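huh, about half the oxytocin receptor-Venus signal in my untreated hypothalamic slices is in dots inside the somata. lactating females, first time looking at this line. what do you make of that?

First check the construct, because those dots may not be receptor. The widely used Oxtr-Venus knock-in makes Venus in place of the receptor from that allele. It tells you which cells express the gene, but nothing about trafficking.

If that's your line, my bet is autofluorescent lysosomal granules (lipofuscin), especially in older breeders, followed by Venus accumulating in lysosomes. Image an unstained slice in red and far-red, ideally beside a Venus-negative female. Lipofuscin appears across channels and in both animals. Anti-GFP staining, which recognizes Venus, plus TrueBlack or 0.1% Sudan Black B should give you cleanly identifiable cells.

If it's a true fusion and the dots are Venus-specific, I'd suspect internalization by endogenous oxytocin. Suckling releases it from dendrites in the supraoptic and paraventricular nuclei, and slicing can release more, so untreated doesn't mean unstimulated. The other candidate is a normal pool of newly made or degrading receptor, which the tag may exaggerate.

The quickest way to separate these is to compare your slices with sections from a perfusion-fixed lactating female and a virgin. Dots only in acute slices point to the preparation. In that case, cut in cold, low-calcium, high-magnesium solution with an antagonist such as 1 µM L-368,899, keep the antagonist in during recovery, and wash thoroughly before any agonist. Dots in the perfused dam but not the virgin suggest real lactation biology, worth following up with an endosomal marker such as EEA1. Similar dots in all three suggest a constitutive pool, which GM130 and LAMP1 staining can help assign to Golgi or lysosomes.

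For the next animals, keep the postpartum day and time since last nursing consistent, since both could shift your baseline.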